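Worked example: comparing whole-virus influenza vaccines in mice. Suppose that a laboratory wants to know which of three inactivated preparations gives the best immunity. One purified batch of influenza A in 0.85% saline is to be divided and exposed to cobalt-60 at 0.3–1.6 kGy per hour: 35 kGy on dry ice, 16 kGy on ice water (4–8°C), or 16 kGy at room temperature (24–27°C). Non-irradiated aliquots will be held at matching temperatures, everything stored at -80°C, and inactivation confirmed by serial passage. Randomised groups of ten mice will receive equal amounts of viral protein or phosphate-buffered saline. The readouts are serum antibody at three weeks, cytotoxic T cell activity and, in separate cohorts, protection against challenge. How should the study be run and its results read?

Let's start with why viruses are usually irradiated frozen: ice restricts radical movement, sparing proteins. Our liquid samples lack that protection, so could they lose neuraminidase or particle integrity? Some damage is plausible, but they receive less than half the dose, and the genome is a much larger target than any one protein. Wholesale destruction is unlikely, and partial damage is part of the process difference we want to measure.

Handling methods also tend to assume a buffer, which saline lacks. Carbon dioxide entering tubes on dry ice could acidify them on thawing and alter haemagglutinin. Gas-tight packaging makes that unlikely, and our matched aliquots would reveal it. Those aliquots also cover the long exposures, roughly 10–53 hours for 16 kGy and 22–117 hours for 35 kGy.

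So we can run the study as planned, keeping the dry ice replenished, matching holding times and confirming inactivation before dosing. Haemagglutination and neuraminidase assays against the held aliquots will help explain any differences. We then rank the vaccines by protection, supported by antibody and T cell results, without presuming that frozen wins. The ranking applies to each dose and temperature combination, with only the two 16 kGy arms isolating temperature.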